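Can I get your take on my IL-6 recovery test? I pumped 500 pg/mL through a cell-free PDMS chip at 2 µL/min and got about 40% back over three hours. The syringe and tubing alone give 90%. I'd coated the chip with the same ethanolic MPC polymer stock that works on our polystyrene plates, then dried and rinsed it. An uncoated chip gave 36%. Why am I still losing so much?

Most likely the coating hasn't taken and IL-6 is adsorbing to the walls, since 40% against 36% is essentially no protection. I'd change the solvent. Ethanolic MPC polymer that coats polystyrene well can do little on PDMS, whereas chloroform swells PDMS and probably traps the chains as it shrinks back.

In a fume hood, using glass and PTFE, briefly fill a fresh chip with 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform. That recipe suits Lipidure-CM5206, so check your grade. Drain, dry thoroughly, check for distortion or delamination and hydrate in PBS for an hour. Compare it with one blocked with 1% BSA for an hour, and include 0.1 to 0.5% BSA in the sample if your experiment allows. Fluorescent albumin in a spare MPC chip will reveal bare patches.

Collect 30 minute fractions in low-binding tubes, allowing for dead volume, since leftover rinse buffer dilutes early samples. Recovery that keeps climbing afterwards suggests binding sites are filling. If neither treatment approaches 90%, graft PEG-silane onto freshly oxidised PDMS.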